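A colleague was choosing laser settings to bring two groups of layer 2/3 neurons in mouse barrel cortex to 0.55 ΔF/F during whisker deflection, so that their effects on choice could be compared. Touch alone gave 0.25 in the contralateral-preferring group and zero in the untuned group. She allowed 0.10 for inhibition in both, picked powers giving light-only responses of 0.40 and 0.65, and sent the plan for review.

These settings would probably push the tuned group to 0.65, confounding tuning with activity level in the behavioural comparison. Cells well driven by the whiskers reach about the sum of their separate responses, so they need only 0.55 − 0.25 = 0.30 from light. The allowance of roughly 0.10 belongs to untuned and ipsilateral-preferring cells, so her second setting can stand. That allowance rests on limited evidence and may change with power. She should confirm the match by interleaving light, touch, combined and blank trials before collecting choices.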